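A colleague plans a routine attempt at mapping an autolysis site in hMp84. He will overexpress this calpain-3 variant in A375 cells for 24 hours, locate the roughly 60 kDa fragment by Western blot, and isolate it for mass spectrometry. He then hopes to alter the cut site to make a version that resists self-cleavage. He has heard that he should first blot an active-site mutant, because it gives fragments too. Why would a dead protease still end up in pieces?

Other proteases probably cut it, although none has been identified. Disabling the active site stops hMp84 from cutting, but leaves its cleavage sites available to other enzymes. Cleavage could also occur during non-denaturing extraction.

The effect itself is clear. In A375 cells, wild type and the C42S mutant give comparable full-length protein and similar fragments. His plan therefore risks mapping a real cut and wrongly naming it an autolysis site, since mass spectrometry locates the break without showing which enzyme made it.

Before isolating anything, he should transfect empty vector, wild type and sequence-verified C42S in parallel. At 24 hours he should collect attached and floating cells separately and keep both, because wild type detaches cells. He should then compare the 84 and 60 kDa bands on one gel with loading checked.

Only a fragment exclusive to wild type merits pursuit as an autolysis candidate, whether it proves to be a direct product or a result of cell death. He should expect the 60 kDa band in both lanes and, on seeing it, drop it as the basis for his construct.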